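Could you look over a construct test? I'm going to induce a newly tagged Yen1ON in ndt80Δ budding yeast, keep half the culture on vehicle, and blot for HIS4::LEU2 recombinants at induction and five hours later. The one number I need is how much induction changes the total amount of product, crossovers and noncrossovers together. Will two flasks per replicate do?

Recombinants on such blots arise both from induced cleavage and from repair of breaks that keep forming during arrest. You would need to stop those breaks before inducing if you meant to attribute a crossover bias to previously accumulated junctions. You want only the net change in total product, and your vehicle flask shows what would have formed anyway.

Express crossovers plus noncrossovers as a percentage of hotspot DNA, calculate each flask's five-hour gain, and subtract the vehicle gain from the induced gain. Go ahead with two flasks per replicate.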